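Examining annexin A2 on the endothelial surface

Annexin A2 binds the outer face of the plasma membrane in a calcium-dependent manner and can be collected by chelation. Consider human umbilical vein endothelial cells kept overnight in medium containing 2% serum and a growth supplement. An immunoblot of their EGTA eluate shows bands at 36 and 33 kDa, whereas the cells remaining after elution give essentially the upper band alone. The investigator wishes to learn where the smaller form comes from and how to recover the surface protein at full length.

Since annexin A2 promotes plasmin formation, it is natural to add a plasmin inhibitor. This may barely alter the blot. Much of the 33 kDa form can result from a chymotrypsin-like activity, even in 2% serum. Plasmin removes a similar length of the N-terminus, and the two products can pass for one band. Preserving the protein therefore requires inhibition of both enzymes.

Prepare separate sets of unstripped and stripped cells, because plasmin's contribution is clearer on newly displayed protein. Strip with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. Incubate both sets for up to 24 hours in their usual medium, containing 30 µM chymostatin together with 0.66 µM α2-antiplasmin from the beginning. Add chymostatin fresh, as it is short-lived in water. Include wells with each inhibitor singly and with neither.

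Elute with EGTA, resolve 30–36 kDa well, and detect with a C-terminal antibody. Lysate of stripped cells marks the full-length position. Read the position and sharpness of each band as well as its intensity. Plasmin inhibition alone may sharpen the fragment, while chymostatin alone may leave a slightly larger fragment and another near 31 kDa. Such changes suggest continuing cleavage by the other enzyme. Protection is adequate when only traces remain below 36 kDa.

Next, test the serum and supplement with a chromogenic chymotrypsin substrate, remembering that even weak activity may matter. Examine the medium too, since plasmin inhibitors can increase the release of membrane-bound annexin A2. Clear it at 2,000×g for 5 minutes, pellet the membranes at 17,000×g for 30 minutes, and blot them.

This account rests on qualitative blots from one endothelial line. The cleavage sites are inferred, the chymotrypsin-like enzyme is unidentified, and its serum origin is probable but unproven. Repeat the inhibitor comparison whenever the cell type, serum lot or medium changes.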